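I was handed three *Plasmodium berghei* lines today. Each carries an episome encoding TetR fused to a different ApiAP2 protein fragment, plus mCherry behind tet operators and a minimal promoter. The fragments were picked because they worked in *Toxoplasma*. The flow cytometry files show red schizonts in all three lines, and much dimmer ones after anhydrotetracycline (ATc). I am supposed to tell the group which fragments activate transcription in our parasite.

TetR with nothing attached can drive a tet-operator reporter in *P. berghei*. Since ATc pulls the whole fusion off the DNA, I could get these plots from three inert fragments, however often I repeated the run. Their record in *Toxoplasma* only earns them a place on my shortlist.

So I need a TetR-only line with the same locus, promoters and reporter as the fusions. Episome numbers vary between parasites, which means building all four as single-copy integrants. I'll confirm comparable TetR protein levels, then measure schizonts gated on DNA content, with and without ATc, alongside wild type.

My measure of activity will be (fusion − wild type) / (TetR-only − wild type), using untreated means. The baseline has been seen with just one reporter design and could be negligible in ours. If the denominator is near zero, I'll use fusion minus TetR-only. A fragment counts only if it significantly beats TetR-only over independent experiments.

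For now, I can tell the group that expression is ATc-repressible and each fragment's contribution is undetermined.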